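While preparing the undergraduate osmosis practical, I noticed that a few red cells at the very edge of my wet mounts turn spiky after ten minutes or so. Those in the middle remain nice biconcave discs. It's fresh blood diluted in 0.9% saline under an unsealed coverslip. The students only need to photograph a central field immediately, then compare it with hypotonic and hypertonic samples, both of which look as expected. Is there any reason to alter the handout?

No, the handout is fine as it is. The spiky cells are echinocytes (crenated cells), which are normal at the edge of an unsealed mount. Water evaporates there first and concentrates the saline, and contact with glass also encourages the shape change. Your central cells remain biconcave and both comparison samples behave properly, so students photographing a central field immediately will see what you intend.

It is worth mentioning to the demonstrators, since a student who strays to the edge of an older slide may think they have mixed up the isotonic and hypertonic samples. They can simply move back to the middle, or make a fresh mount if it has begun to dry. If you want a demonstration slide to last longer, seal the coverslip edges with a little petroleum jelly.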